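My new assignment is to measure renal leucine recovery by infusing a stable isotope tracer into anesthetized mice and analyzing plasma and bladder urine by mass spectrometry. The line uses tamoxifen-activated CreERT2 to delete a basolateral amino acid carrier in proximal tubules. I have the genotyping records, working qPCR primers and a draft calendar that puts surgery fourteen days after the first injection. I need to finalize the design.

The tracer will report whatever carrier is still in the membrane. Switching the inducer to tamoxifen does not make tubule cells renew faster, so a stable protein could remain largely intact on day fourteen despite convincing qPCR.

I will provisionally move surgery to week five and reserve a later date. That estimate comes from one transporter under doxycycline with a booster, so I must test it here. Pilot kidneys at weeks two, four and five will settle the date, and I will consider repeat induction around day 28.

I will dissect cortex from medulla and immunoblot their membranes individually, because cortex handles most amino acids and may clear more slowly. My target is about 90% cortical depletion, calculated as 100 × (1 − knockout/control) from normalized bands. I will add B0AT1 co-staining and recheck every infused animal.

Spare capacity could still conceal the defect. Knockouts and tamoxifen-treated littermates, induced at equal ages, will therefore eat isocaloric 18% or 40% casein for the final week. I will measure the other urinary amino acids alongside leucine.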